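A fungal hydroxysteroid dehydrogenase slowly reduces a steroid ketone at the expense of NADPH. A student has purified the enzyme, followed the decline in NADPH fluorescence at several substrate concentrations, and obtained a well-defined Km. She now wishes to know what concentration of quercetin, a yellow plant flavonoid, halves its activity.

The customary approach is to repeat the fluorescence assay with inhibitor and subtract enzyme-free blanks, but a good Km does not show that this will work. Subsaturating substrate and inhibition flatten an already shallow slope, and a coloured compound can dim it further. Blanks may then fade faster than reactions, giving negative rates. Recalibrating NADPH at each quercetin concentration changes their size but never their sign.

Measure the steroid alcohol instead, since it has essentially no background. Incubate triplicates across the inhibitor range with substrate just below Km, including solvent-matched controls and enzyme-free blanks. Stop them with cold acetonitrile at one time within the linear phase. Add an internal standard, extract, derivatise, and quantify by GC-MS against authentic product. Confirm that only one product forms and that blanks contain none. Express each amount as a percentage of the control and fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor.

Evidence for this failure is narrow, so test your own system. Fluorescence may still serve if inhibited slopes clearly exceed matched blanks.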